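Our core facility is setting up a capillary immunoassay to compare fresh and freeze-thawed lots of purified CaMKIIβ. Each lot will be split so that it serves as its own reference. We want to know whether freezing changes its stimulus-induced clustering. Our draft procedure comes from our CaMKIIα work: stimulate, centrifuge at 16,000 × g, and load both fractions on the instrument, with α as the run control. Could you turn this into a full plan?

Move the separation to an ultracentrifuge. At 16,000 × g, most induced β clusters remain in the supernatant, so fresh and frozen material could both look unresponsive while the α control passes. A sensitive detector cannot repair that, because clustered and free kinase look alike once the supernatant is denatured.

1. Just before testing, pre-clear each sample at 100,000 × g for 45 min at 4 °C. This keeps aggregates formed during storage out of the assay pellet. Measure the remaining concentration and record any loss.
2. Assemble 0.5 µM kinase, 1 µM calmodulin, 2 mM CaCl2, 10 mM MgCl2 and 1 mM ADP in low-salt buffer at pH 6.4. Leave it for 5 min at room temperature.
3. Give every sample a resting partner at pH 7.4, containing EGTA and lacking calcium, calmodulin and ADP.
4. Spin matching volumes for 30 min at 100,000 × g and 4 °C. Accept that some unclustered enzyme will sediment, since the resting partner tells you how much.
5. Spin duplicates at 16,000 × g, including α in its own tubes as a positive control.
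6. Bring pellets and supernatants to equal volumes, and measure peak areas within the linear range. Divide the pellet area by the sum of both. Report the stimulated fraction, the resting fraction and their ratio, then compare fresh with frozen within each lot.

Expect a more modest rise for β than for α. A rise seen only in the ultracentrifuge suggests small or loosely packed clusters, while a rise in both spins indicates large ones. These descriptions are inferred from sedimentation, and the best force has not been established, so try the procedure with your own rotor and volume first. Should resting samples end up mainly in the pellet, check the stock again and reduce the spin time.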